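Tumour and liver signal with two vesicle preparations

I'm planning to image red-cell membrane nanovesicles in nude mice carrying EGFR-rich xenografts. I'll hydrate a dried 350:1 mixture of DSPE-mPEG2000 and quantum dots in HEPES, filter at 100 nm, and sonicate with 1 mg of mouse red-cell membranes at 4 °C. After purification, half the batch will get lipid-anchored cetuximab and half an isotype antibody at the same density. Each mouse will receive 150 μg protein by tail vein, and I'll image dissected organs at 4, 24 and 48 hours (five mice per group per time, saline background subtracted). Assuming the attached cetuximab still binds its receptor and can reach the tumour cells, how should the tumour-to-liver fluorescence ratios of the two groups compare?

If I imagine this comparison misleading me despite a well-behaved isotype group, I first suspect the label. DSPE-PEG wraps quantum dots in micelles, and any that neither join the membranes nor leave during purification would be imaged as vesicles. Saline subtraction cannot reveal that. However, the batch is split afterwards, so both groups inherit the same mixture, and lipid-anchored antibody can insert into micelles too. Most of the signal would have to lack antibody to erase the contrast. I would check that dots and membrane protein co-purify, but I expect dilution of the effect at worst.

Next I wonder about the denominator. Antibody Fc regions and damaged or inverted membranes encourage liver uptake, but the shared batch and matched isotype should make that similar in both groups. Cetuximab does not appreciably recognise mouse EGFR, so it gains no specific liver sink.

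Finally, entry into the tumour depends mainly on circulation time and vascular leakiness, which cetuximab does not improve. Its advantage comes from binding and internalisation after arrival. That limits the size of the gain, but with binding and access assumed, it should retain some particles that would otherwise wash out, and internalised dots remain fluorescent reasonably well over this period.

I therefore expect a higher tumour-to-liver ratio with cetuximab, with little separation at 4 hours and a clearer, probably modest, advantage at 24 and 48 hours. The isotype group will still show passive tumour accumulation, and the liver may well be brighter than the tumour in both groups.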